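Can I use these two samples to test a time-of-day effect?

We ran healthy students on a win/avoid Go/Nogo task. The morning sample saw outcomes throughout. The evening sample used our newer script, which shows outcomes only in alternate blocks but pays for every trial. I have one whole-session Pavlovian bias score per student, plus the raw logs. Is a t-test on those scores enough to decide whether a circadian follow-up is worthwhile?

Best answer: Rescore first, because your script could create an evening effect. Concealing outcomes can suppress pressing mostly on loss cues, adding something like 40% to bias in those blocks even while accuracy improves.

Compare samples using only feedback blocks at matching session positions, taking (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) on accuracy. Since evidence for the inflation is sparse, inspect all four conditions across your evening block types. Any increase could reflect caution or a weaker sense of control. The samples' learning histories still differ, so use one script in any follow-up.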